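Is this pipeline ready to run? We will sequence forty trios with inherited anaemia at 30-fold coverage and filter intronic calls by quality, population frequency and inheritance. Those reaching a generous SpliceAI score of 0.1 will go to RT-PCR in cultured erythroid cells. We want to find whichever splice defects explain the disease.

Look at the last filter, where failing one test removes a candidate with no appeal. A rule drawn from typical examples can be wrong about an entire category, and the survivors give no hint of it. In single-cell PCR of mouse aorta, rejecting every cell with detectable smooth muscle marker can eliminate the vessel's lining cells, which carry traces of it for unknown reasons.

The vulnerable category in your data is branchpoint variants. Some that truly disrupt splicing receive modest SpliceAI scores, and they can receive zero, so even 0.1 is no guarantee. You would undercount these defects and might leave a solvable trio unsolved.

Add two routes straight after inheritance filtering, neither requiring a SpliceAI score. In the first, intersect variants with both experimental and predicted branchpoints 3–100 nucleotides upstream of acceptors. Keep substitutions and deletions touching the branchpoint or the two bases before it on the transcribed strand, and favour hits on an intron's only branchpoint. In the second, flag variants that create an acceptor dinucleotide between the branchpoint and the natural acceptor.

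Give each route its own ranking and RT-PCR slots. You are ready once the pipeline recovers published variants of both kinds.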